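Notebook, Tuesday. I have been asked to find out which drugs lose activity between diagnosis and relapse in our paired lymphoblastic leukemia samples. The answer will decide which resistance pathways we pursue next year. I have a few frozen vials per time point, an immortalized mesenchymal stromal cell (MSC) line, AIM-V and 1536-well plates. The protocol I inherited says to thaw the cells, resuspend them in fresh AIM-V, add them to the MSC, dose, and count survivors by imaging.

My answer will be a ratio of two potencies, so one bad screen could pass for acquired resistance. The resuspension step worries me most. Primary leukemia cells in fresh serum-free medium can make healthy stroma lift and gather into mixed clumps that the software cannot separate. Myeloid samples may do it more, but lymphoblastic ones do it too. A clean trial vial would not reassure me, since the next aliquot could behave differently. I will use MSC-conditioned medium for every vial.

I will count the schedule from thawing day.

- On day −6, I seed separate MSC dishes in growth medium.
- On day −3, at about 70% confluence, I rinse them with PBS and switch to AIM-V.
- On day −1, I seed 900 washed MSC per assay well in 4 µL of fresh AIM-V, having checked that this gives a continuous layer.
- On day 0, I collect the dish medium, spin out loose MSC, and immediately suspend the thawed cells in the undiluted supernatant. For 5,000 cells in 2 µL, I need 2.5 million per mL. I gently add those 2 µL without removing anything, so conditioned medium makes up one third of the well.
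- On day 1, I inspect the cocultures and dose in minimal volume.
- On day 4, I image and inspect again.

I am looking for holes, clumps, and vehicle wells with low MSC counts or scattered replicates. Stroma-only wells stay intact, so they cannot clear a plate. Some screens will still detach strongly, and I will reserve vials to repeat those before calculating any relapse-to-diagnosis ratio.

Could the medium itself shift the answer? It does not appear to change drug responses, although day-one viability may dip slightly. The evidence is limited to one MSC line, and the mechanism is unknown. I will first run several plentiful samples in both media. Where both layers hold, final viability and half-maximal concentrations should match about as well as independent repeats.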